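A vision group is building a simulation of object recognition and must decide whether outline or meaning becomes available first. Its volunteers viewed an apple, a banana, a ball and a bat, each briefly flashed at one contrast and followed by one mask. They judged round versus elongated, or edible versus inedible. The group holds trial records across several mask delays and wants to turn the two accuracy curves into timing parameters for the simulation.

Begin with a single trial. An item is either seen, with probability s, or guessed correctly with probability g. Its accuracy is therefore s + (1 − s)g.

Let two equally frequent categories be seen with probabilities a and b, and let observers choose the first on a proportion c of unseen trials. Mean accuracy is

[a + (1 − a)c + b + (1 − b)(1 − c)]/2.

Subtracting its value at c = 0.5 leaves (c − 0.5)(b − a)/2.

If both fruits are poorly seen, guessing "edible" pays. Shape splits the fruits and gains nothing, so the curves separate without any timing difference. Identical display settings cannot prevent this. We need a = b in both tasks, which equal item visibility ensures.

Therefore, run present/absent trials, half blank, across delays. Calculate d′ = z(hit rate) − z(false-alarm rate) per observer, item and delay. Adjust individual contrasts until detection matches at intermediate delays, then recollect both curves with those contrasts before estimating timing.

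This remedy has little direct testing, so retest detection and confirm that the remaining gain is small beside the expected effect.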